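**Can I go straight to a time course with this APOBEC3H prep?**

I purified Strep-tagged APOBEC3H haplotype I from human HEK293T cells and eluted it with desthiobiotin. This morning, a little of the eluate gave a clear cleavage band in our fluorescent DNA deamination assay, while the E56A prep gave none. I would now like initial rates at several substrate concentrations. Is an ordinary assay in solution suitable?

Yes, use your eluate. The preparation to worry about is GST-tagged haplotype I from insect cells, which can lose all detectable activity on leaving glutathione resin. With that material, a blank eluate says little about the enzyme, and you would assay freshly washed beads. That warning comes from an unquantified observation on one construct. Yours is Strep-tagged protein from human cells, and it is already working after elution. Beads would only make rates harder to measure.

Run a normal time course:

1. Estimate the enzyme concentration against standards on a stained gel.
2. Keep this morning's buffer and temperature, and use a fluorescent oligonucleotide with a lone cytosine preceded by thymine. If you used RNase A, keep that treatment constant, because RNA can inhibit APOBEC3H.
3. Try a few enzyme dilutions to find one that gives measurable product while converting no more than about a tenth of the substrate.
4. Start a reaction at each substrate concentration, keeping DNA in excess over enzyme. Withdraw samples at several early times and stop them promptly, for example by heating to 95°C.
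5. Cool the samples, treat with uracil DNA glycosylase and then alkali, and separate them on a denaturing gel.
6. Correct the bands for background and calculate product/(product + remaining substrate). Multiply by the starting DNA concentration to obtain product concentration.
7. Plot that against time. The slope of the linear portion is your initial rate.

Carry along the E56A protein and a sample without glycosylase, both of which should stay blank. A uracil-containing oligonucleotide will show whether cleavage goes to completion.

As with any enzyme, repeat one reference reaction at the end of the session to see whether the stock has held up. If you express rates per enzyme molecule, state that they refer to total protein, since staining does not measure the active share.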